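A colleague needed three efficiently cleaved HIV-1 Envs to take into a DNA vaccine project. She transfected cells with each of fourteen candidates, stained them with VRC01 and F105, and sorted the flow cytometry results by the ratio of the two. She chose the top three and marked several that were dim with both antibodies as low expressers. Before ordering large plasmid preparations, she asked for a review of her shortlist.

Hold the order until the dim candidates have been restained with 2G12 and PGT121. These antibodies report expression largely regardless of cleavage, and both are needed because an isolate may lack either epitope. The current ranking assumes that VRC01 stains every good Env. Yet the glycan at position 197 can shield the CD4 binding site enough to make a plentiful, cleaved Env look absent, even one that VRC01 neutralizes. Her rejects could include her best candidate.

Next, titrate PGT151, PGT145, F105, b6 and 39F across the panel. Subtract mock from all readings and divide each by the expression signal, taking cutoffs from cleaved and uncleaved controls scaled to the same marker. Shortlist Envs with high PGT151 and low F105, b6 and 39F, however faint VRC01 is. Remove strong binders of those last three, and leave expressed Envs that bind neither group undecided.

Before choosing, compare shortlisted and undecided Envs with their cleavage-defective mutants, and confirm that immunoprecipitated plasma membrane Env is mostly gp120. Her original ratios remain useful wherever VRC01 was bright.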